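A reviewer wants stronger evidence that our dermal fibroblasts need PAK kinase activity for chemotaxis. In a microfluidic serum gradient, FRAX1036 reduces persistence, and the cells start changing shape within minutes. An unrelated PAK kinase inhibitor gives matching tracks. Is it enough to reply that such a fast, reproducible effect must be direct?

No, because an indirect route is just as fast. The working model in fibroblasts is that inhibited PAK lingers on active Rac as a scaffold and stimulates excess PI3K signalling. That is an on-target gain of function, which unrelated compounds can share.

Begin by measuring phospho-AKT/total AKT, spreading and cortactin rings against vehicle under your assay conditions. You need your own evidence, since laboratories report mixed outcomes, including reduced phospho-AKT in some cancer lines. Even a reduction leaves local PIP3 patches possible.

Then give the reviewer the key comparison: vehicle, FRAX1036, LY294002 (start at 10 µM) and the pair, applied an hour before tracking. For each, take displacement divided by path length over matched intervals, and subtract the value without a gradient from the value with one. Show that the pair keeps PAK inhibited and suppresses any PI3K excess.

Blocking PI3K can restore this response in fibroblasts, although the evidence is narrow. Full recovery would undercut your claim, and partial recovery would implicate PI3K in part. A shortfall relative to LY294002 alone would support it, provided LY294002 alone preserves the response.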